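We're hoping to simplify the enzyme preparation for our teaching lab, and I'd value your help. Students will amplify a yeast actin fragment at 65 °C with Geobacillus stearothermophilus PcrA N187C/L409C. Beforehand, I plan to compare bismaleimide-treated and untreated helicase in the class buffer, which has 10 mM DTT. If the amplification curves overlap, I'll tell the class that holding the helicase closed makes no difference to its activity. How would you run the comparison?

Reading overlapping curves as "holding it closed makes no difference" would overlook that both tubes may contain locked helicase. The engineered cysteines form a disulfide without any help, and that bond holds the protein in its closed, active shape. Untreated enzyme drives amplification in your 10 mM DTT, and you need more than approximately 50 mM to inhibit it. Regard it as at least partly locked, and proceed as follows.

1. Divide a single preparation in two. Reduce one part, take out the reductant and add bismaleimide at once, before the cysteines can reoxidize.
2. Choose a helicase concentration that limits the reaction, and use it for both parts. With long or blunt template, include single-stranded DNA binding protein in both.
3. Amplify the actin fragment with each part in 0, 10, 50 and 100 mM fresh DTT. This comparison matters most. High DTT breaks the disulfide, while the crosslinked enzyme, which is largely spared, shows whether the rest of the reaction tolerates the dose.
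4. Take the dose that inhibits untreated enzyme most while sparing the crosslinked reference. If none distinguishes them, try a variant with only one of the cysteines as your baseline.
5. To reduce the protein beforehand, begin by trying 100 mM DTT at pH 8 for 30–60 minutes at room temperature. Disulfides can form again, so both assay tubes still need the dose from step 4.
6. Before describing the control as fully reduced, quench some with acid and alkylate it under denaturing conditions. Check it by mass spectrometry, or on a nonreducing gel beside oxidized and reduced standards.

Overlap in the class buffer would show only that the chemical treatment adds little under those conditions. Base what you tell the students about locking on the comparison at your selected DTT dose.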